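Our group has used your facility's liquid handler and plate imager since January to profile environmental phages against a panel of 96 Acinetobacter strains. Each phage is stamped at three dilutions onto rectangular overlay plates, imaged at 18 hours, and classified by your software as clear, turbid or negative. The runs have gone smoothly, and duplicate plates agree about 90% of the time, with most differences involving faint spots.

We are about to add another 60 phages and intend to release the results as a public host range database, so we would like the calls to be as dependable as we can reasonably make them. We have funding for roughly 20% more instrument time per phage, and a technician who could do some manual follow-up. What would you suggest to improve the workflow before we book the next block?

I would spend the extra capacity on confirming which calls represent productive infection, including a check in broth. Your 90% agreement is respectable, but duplicates can agree and still mislead. Concentrated lysate can clear a lawn without the phage multiplying, and depolymerases can produce turbid spots. Conversely, some A. baumannii phages multiply in broth on strains where they give only clearing or no spot at all, so overlays alone can understate host range.

Before booking, have the technician test about 100 existing phage and strain pairs, covering all three categories but weighted towards turbid, discordant and negative calls. Spot 5 µl of tenfold dilutions down to 10^-8, score blind to the software's result, and calculate efficiency of plating against the propagation host. This will give us a reference set for checking the classification thresholds.

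How often lawns miss hosts is uncertain, so also test about 30 pairs without plaques, across several phages, in triplicate broth cultures. Add about 10^4 PFU/ml to a 1:100 dilution of overnight culture and shake at 37°C for three days, transferring 1:100 daily to dilute out the input. Filter and titre on a strain where the phage plaques, since growth curves can also miss replication. Include a known host, and look for counts well above phage-only and bacteria-only controls.

For the new phages, titre the stocks shortly before the run and stamp at matched concentrations, such as 10^8, 10^6 and 10^4 PFU/ml. Include a buffer spot on every plate, and the propagation hosts and two or three previously profiled phages in every run to reveal drift. If duplicates currently share a culture, grow them independently on different days. Standardise culture density, overlay volume and drying time, and pour on a levelled surface, since uneven lawns affect both stamping and faint spot detection.

Reserve most of the extra 20% for repeating faint or discordant pairs as full dilution series, along with those that clear only at the highest concentration. The technician can then settle the remainder with whole plate plaque assays and check a random 5% of confident calls, including negatives, following up in broth where no plaques form. If the pilot reveals many missed hosts, shift time towards broth testing. If it shows that regrowth is hiding lysis, an additional image at 6 to 8 hours would be a better use of some of that time, so read the pilot plates early too.

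In the database, distinguish confirmed plaquing, clearing without plaques, no effect on lawn and unresolved results, with a separate broth field that allows "not tested". Include images, titres, replicate calls and protocol versions. Reanalyse the images collected since January under the final rules, and add capsule types where available, as these often explain Acinetobacter host range.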